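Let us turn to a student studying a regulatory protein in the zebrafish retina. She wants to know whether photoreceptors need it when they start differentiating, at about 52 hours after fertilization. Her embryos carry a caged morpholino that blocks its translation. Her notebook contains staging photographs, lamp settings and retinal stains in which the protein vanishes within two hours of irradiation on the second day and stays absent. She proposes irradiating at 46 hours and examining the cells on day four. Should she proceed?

Yes, she should. You would move irradiation almost a day ahead of the event if previously made protein lingered after uncaging, as polarity proteins appear to do. Such leftovers can conceal a real requirement. Her stains, however, show that release, binding and clearance are all complete within two hours. Light at 46 hours removes the protein by 48, comfortably before differentiation. Going earlier would only disturb more of retinal development. She can keep her schedule and compare the larvae with injected siblings raised in the dark.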